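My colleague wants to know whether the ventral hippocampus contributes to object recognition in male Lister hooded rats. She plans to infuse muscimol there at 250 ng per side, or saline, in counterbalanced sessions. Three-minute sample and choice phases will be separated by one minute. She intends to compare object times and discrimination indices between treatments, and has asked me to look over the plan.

Her analysis is appropriate. The ventral infusion that calls for extra care is picrotoxin, which blocks GABA-A receptors. At 100–150 ng per side in this strain, it cuts sample exploration and can produce seizure-related signs in most rats, even under nonaversive conditions. Weak preference then might come from those effects or from a true recognition failure. Laboratories do not all see the same thing, so anyone using it should first check their dose against saline.

Her drug, however, is muscimol, an agonist that suppresses activity. At this ventral dose it produces no seizure-related signs and leaves sampling and locomotion normal. She has no need to search for a dose below the threshold for shaking.

She should calculate (novel − familiar)/(novel + familiar) for each session and compare treatments within rats, with the individual object times alongside. The short interval is no reason to presume a null result, since dorsal inactivation can impair preference at one minute. Her saline comparison will show what ventral inactivation does in her hands.

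I would tell her to run it as written and read the index in the usual way.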